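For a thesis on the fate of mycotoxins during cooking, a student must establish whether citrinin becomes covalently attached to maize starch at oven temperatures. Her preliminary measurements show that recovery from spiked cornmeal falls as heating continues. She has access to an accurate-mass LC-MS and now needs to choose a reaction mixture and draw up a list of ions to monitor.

The mixture should contain actual starch. Although methyl glucoside spares the analyst a digestion, it can deplete citrinin without producing recognizable conjugates, making a negative result uninformative.

Dry triplicate mixtures of 100 mg soluble starch, 100 µL water and 200 µL citrinin solution (1 mg/mL in acetonitrile) overnight. Heat them open for an hour at 140 °C. Digest each with 100 µL heat-stable α-amylase in 2 mL water for 30 minutes at 95 °C. Add 200 µL cooled supernatant to 800 µL acetonitrile, spin for 10 minutes at 15,000 g, and dilute twofold with water for reversed-phase, positive-ion analysis.

The ion list must allow for loss of CO₂ as well as water, since the simple ester scarcely registers. Monitor m/z 369.1544, 531.2072 and, tentatively, 693.2600, corresponding to one, two and three glucose units. Credible peaks fall within 5 ppm, precede citrinin, exceed double the digested starch blank and do not arise from citrinin heated alone.

The assignments have limited support and no NMR confirmation, so seek the citrinin-derived fragment at 207.102. Never report citrinin loss as the amount bound.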